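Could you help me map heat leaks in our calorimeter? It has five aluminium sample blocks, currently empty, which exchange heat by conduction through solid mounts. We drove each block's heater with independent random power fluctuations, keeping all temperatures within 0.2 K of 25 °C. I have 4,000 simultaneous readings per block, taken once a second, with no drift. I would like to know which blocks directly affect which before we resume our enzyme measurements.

Ordinary partial directed coherence (PDC) suits this job. The time to distrust it is when some couplings are nonlinear. Even a few can produce a dense, false network that passes surrogate tests, which calls for a cross-check with a nonlinear measure such as partial mutual information on mixed embedding. Over a fraction of a kelvin, however, conducted heat flow is proportional to temperature difference. You have a linear system driven by noise, so you can proceed as usual.

1. Subtract each block's mean temperature and fit one multivariate autoregressive model to all five traces. Choose the order with the lowest Bayesian information criterion. Check that the residuals have little autocorrelation left.

2. Use the coefficient matrices A_m to form A(f) = I − Σ_m A_m exp(−2πifm/fs). Here I is the identity matrix, m is the lag, and fs is 1 Hz.

3. Calculate PDC from block j to block i as |A_ij(f)|²/Σ_k|A_kj(f)|². Decide beforehand how to summarise it, for example by averaging over the frequencies at which the blocks respond.

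4. Make at least 100 surrogate data sets by randomising each trace's Fourier phases independently. Refit the model to each one. For a 5% test, keep links that exceed the 95th percentile of their surrogate values.

5. Check the procedure on your own setup, since experience with these measures differs between laboratories. Simulate about 100 recordings from a known conduction network, matching your record length and spectra, and count detections for every possible link. Absent links should turn up in roughly 5% of runs or fewer.

Read the surviving links as your candidate heat paths. Conduction works both ways, so expect reciprocal pairs. If the map is dense, the mounts may really connect most of the blocks, and density alone is no reason to change the analysis.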